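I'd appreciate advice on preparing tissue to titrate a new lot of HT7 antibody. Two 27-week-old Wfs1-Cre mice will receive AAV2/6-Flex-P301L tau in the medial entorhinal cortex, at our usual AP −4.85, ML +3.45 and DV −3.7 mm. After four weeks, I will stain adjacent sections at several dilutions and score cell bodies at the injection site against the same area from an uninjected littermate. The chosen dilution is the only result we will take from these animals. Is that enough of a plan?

Yes, your usual surgery will do. These coordinates become a problem when the goal is to follow tau into CA1 while keeping it largely out of the dentate gyrus. The Wfs1 driver cannot ensure that alone: DV −3.7 routes tau to the dentate with less in CA1, and you would want −3.3 instead. You are scoring entorhinal cell bodies to choose an antibody dilution, and those cells serve that purpose wherever their axons end. There is no reason to spend extra mice comparing depths.

Fix and section the injected and uninjected brains in the same way, using the processing you intend for later experiments. Choose neighboring sections through the injection site so that each dilution sees a similar amount of tau. Stain them in one batch, include a section without primary antibody, and hold the imaging settings constant.

Go ahead at DV −3.7, and adopt the most dilute antibody that gives crisp cell bodies with minimal background in the littermate.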